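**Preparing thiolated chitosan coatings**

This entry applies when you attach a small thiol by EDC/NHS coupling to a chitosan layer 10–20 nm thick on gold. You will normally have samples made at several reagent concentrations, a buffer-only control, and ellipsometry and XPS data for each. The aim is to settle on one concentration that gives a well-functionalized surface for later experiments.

1. Check coating survival first, because excess thiol can apparently replace chitosan on gold, making ruined samples look richest in sulfur.
2. Reject samples thinner than the buffer-only control. An accompanying rise in Au 4f signals detachment, and both changes precede detectable gold-bound sulfur.
3. Also reject samples with an S 2p component near 162 eV, because their thiol has reached the metal.
4. Among those remaining, use the lowest concentration where total sulfur times the 164 eV area fraction levels off, since more reagent only adds risk.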